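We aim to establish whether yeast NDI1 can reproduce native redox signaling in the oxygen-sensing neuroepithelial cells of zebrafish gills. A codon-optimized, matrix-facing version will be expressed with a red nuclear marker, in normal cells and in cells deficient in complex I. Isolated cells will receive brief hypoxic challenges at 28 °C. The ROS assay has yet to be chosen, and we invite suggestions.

Colleague's review: Your claim concerns how faithfully a borrowed enzyme imitates a resident one. Two catalysts can share a main reaction and still differ in where and when they lose electrons. A response may then return with its geography changed, which an assay of the whole cell, or of the customary signaling site, can miss.

The precedent is the mouse glomus cell. There, NDI1 restores the hypoxic ROS rise in the intermembrane space, but also replaces the matrix decline with an increase, including in cells that retain complex I. Leakage from stalled NDI1 is the probable explanation. Gill cells may differ, but if they do the same, a probe outside the matrix could lead you to describe altered signaling as native.

I recommend letting the enzyme's orientation choose the assay, which means roGFP targeted to the matrix. Add normal and deficient cells without NDI1, since you need to establish the native direction in fish. Record the background-subtracted ratio of 400 to 484 nm excitation throughout each challenge, and measure its change from baseline before oxygen returns. Require both recovery and a response to 0.1 mM hydrogen peroxide. Then compare signs across the four groups. Reversible oxidation found only with NDI1 would mean that it has changed the compartmental pattern of ROS, whatever else it restores.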